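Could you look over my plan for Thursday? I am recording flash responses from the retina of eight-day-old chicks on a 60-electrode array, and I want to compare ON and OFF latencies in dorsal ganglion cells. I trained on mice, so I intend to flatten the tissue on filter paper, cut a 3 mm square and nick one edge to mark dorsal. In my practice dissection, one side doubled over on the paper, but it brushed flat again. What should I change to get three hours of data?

Change the shape, and leave out the side that doubled over. In chick retina, corners tend to trigger spreading depression, a wave of depolarisation that travels a few millimetres per minute. One small injury can therefore suppress responses on all 60 electrodes. Your square has four corners, and the nick adds more.

Dissect under infrared light in oxygenated, high-magnesium Ringer, but do not rely on magnesium to protect a cornered piece. Note where the tissue folds during flattening, since brushing it flat does not undo any injury. Cut about 2–3 mm from an area that never folded, going smaller if necessary, and round off every corner before transfer. Record dorsal in a sketch.

Move the piece on a spoon, steadying its margin with forceps, then trim away the gripped tissue along a smooth curve. Mount it ganglion-cell-side down, allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

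The benefit of rounding rests on bench experience and is unquantified. Watch for an advancing milky front, and confirm that repeated flashes give stable responses before measuring latencies.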